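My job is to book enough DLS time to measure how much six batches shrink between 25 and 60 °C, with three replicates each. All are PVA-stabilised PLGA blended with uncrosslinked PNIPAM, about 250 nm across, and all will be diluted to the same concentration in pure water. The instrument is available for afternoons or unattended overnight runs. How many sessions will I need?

Salt-driven clumping during a long booking is the obvious concern, but these samples contain no added salt. What matters more is that my timetable sets the speed at which a rearranging material crosses its transition. Anything that becomes trapped as it reorganises can carry a lasting record of that speed.

These blends stay larger when warmed slowly, possibly because fewer globules nucleate. Leisurely overnight staircases could give me three closely agreeing replicates that all miss most of the shrinkage, and extra holding is unlikely to recover it.

Since heating rate governs the hot size, I'll budget for jumps: five readings at 25 °C, straight to 60 °C at 10 °C/min or more, a 30-second pause and five readings. Allowing 15 minutes per cycle with cooling, three cycles on eighteen samples take about fourteen hours. I'll book four afternoons, record the achieved rate with every result, and add a separate session of stepped ramps to locate the transitions.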